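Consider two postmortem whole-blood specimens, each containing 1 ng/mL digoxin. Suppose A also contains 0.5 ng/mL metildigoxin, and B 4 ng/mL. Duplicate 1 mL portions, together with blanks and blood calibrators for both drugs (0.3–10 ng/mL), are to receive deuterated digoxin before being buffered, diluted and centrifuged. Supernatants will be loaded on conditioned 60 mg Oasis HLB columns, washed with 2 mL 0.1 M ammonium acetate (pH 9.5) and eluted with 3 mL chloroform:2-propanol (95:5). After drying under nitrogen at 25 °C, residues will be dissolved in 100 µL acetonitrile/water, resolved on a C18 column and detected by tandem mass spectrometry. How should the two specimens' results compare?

Could extraction lose too much drug to measure? Both neutral glycosides bind well to HLB from water, an aqueous wash will not displace them, and 3 mL of organic eluent is ample for a 60 mg bed. Even 50% recovery would leave the extract five times as concentrated as the blood, and the extracted calibrators and internal standard account for losses. All concentrations fall within the calibrated range, and the drugs are distinguished by retention and mass. These mild conditions will not convert metildigoxin to digoxin.

Both specimens should therefore read about 1 ng/mL digoxin, with metildigoxin about 0.5 ng/mL in A and 4 ng/mL in B, an eightfold difference.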